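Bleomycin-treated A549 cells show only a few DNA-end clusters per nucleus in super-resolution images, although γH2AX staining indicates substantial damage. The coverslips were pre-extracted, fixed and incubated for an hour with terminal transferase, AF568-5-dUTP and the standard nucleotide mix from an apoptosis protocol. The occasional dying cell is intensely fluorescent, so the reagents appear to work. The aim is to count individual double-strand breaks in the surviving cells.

The usual first response is to raise the laser power or collect more frames. Neither helps if an end carries no fluorophore. When natural dNTPs are plentiful, the enzyme probably extends some ends with those alone, because it handles the bulky dye nucleotide slowly. Bright dying cells offer little reassurance, since they contain so many ends that inefficient labelling still lights them up.

Change the nucleotide balance and the incubation together. Cover a fresh sample with about 100 µL of reaction buffer holding 50 µM dye-dUTP, just 10 µM combined dNTPs and roughly 4 µL of kit transferase. Extend the reaction to 12 hours at 37 °C in a sealed, moist, dark container. Follow with three changes of PBS and 30 minutes of blocking.

Judge the remedy by cluster number before brightness. It has limited validation, so compare several durations and dNTP concentrations after the same bleomycin exposure, and work where counts above background reach a plateau. If a control lacking transferase also gains spots, resolve that background first. Even a plateau does not prove that every break is detected.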